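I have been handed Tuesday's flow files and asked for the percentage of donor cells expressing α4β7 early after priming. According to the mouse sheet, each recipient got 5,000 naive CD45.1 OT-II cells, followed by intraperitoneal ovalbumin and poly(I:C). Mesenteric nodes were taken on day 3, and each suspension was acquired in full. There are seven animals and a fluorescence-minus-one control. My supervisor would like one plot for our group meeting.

Is there any reason to distrust a simple percentage here? There would be if these mice had received 50,000 or 200,000 cells. With this immunization, such transfers push the day 3 α4β7+ fraction upward, even though competition for priming suggests a drop, and the excess is gone by day 5. I would then want a small-transfer group to compare against.

The sheet says 5,000, however, which is the very dose I would use as that reference. There is no large transfer to account for, so the ordinary analysis stands and I need no extra mice.

I will gate live, single CD4+ CD45.1+ cells and place the α4β7 boundary using the fluorescence-minus-one control. For every animal, the answer is 100 × α4β7+ donor events / all donor events. I will list the event counts too, since a percentage based on few cells is imprecise. The plot will show seven points with their mean and confidence interval, and its legend will give the cell dose, tissue and day.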